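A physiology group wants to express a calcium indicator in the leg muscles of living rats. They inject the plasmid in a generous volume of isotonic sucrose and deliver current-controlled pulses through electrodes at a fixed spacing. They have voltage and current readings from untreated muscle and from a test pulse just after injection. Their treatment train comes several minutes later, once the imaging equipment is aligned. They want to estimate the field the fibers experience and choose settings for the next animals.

Start with what the instrument controls. It imposes a current I, and the tissue's conductance G determines the voltage, V = I/G. For fixed geometry, the field E is approximately proportional to V. Dividing the injected case by the untreated case at equal current gives

E(t)/E_baseline ≈ G_baseline/G(t).

The relation is approximate because the electrode interfaces also contribute to the reading.

Sucrose carries no charge, so it initially lowers G and lifts this ratio above one. However, the bolus sits in perfused, ion-rich tissue. Conductance climbs back, probably through ion entry and fluid dispersal, even when the volume is large. The early test pulse therefore overstates the field of a later train.

Let f(t) be the fraction of the initial drop that remains. Then

G(t) = G_baseline − f(t) × [G_baseline − G(0)].

In mouse muscle, expect f to be around 0.6 at one minute and to reach zero by five, when conductance may even exceed baseline. At f = 0 the field ratio is one, however deep the original drop. Expression suffers too, falling by about half with a minute's wait. The gain is greatest at t = 0, so the train should follow the injection immediately.

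The procedure follows from this.

1. Obtain G_baseline = I/V with the treatment electrodes and settings.
2. Finish all alignment and arm the stimulator. Allow twice the baseline voltage, since G may nearly halve.
3. Inject, preferably through a needle that carries the electrodes, center them in the bolus and pulse at once. Log the delay and keep it uniform.
4. Calculate the ratio from the treatment train itself. If it does not exceed one, assume no gain and inspect timing, position and leakage.
5. If a wait is unavoidable, set I = V_target × G(t), using conductance measured after that wait.

The mouse time course is thinly supported, and rats may differ. Measure conductance and expression in separate rat muscles at zero, one and five minutes.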